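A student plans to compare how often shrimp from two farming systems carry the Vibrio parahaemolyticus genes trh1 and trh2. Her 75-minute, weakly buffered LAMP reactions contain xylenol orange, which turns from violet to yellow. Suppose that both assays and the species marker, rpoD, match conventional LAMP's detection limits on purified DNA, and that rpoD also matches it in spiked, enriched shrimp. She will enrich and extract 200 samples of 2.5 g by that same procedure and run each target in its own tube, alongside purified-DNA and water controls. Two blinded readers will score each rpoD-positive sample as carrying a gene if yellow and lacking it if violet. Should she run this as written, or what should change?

The dye reports acidification, so a tube turns yellow only if amplification releases enough protons to overcome whatever buffering is present. Besides DNA, a shrimp extract can bring residual broth, protein and elution buffer. Xylenol orange also binds metals, which can hold it in a reddish violet form. Neither purified DNA nor water would reveal these effects.

The rpoD result answers much of this. Matching conventional LAMP in spiked shrimp argues against extracts that turn yellow unaided or routinely block the change, and every scored sample will have turned its own rpoD tube yellow. Separate tubes remove competition between primer sets. Seventy-five minutes gives primer artifacts time to appear, but the water controls address that, and blinding handles reader expectations.

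What I can't assume is that a yellow rpoD tube vouches for the trh tubes. Enrichment grows V. parahaemolyticus with or without trh, and carriers are often a small minority, so rpoD may be abundant while trh sits near its detection limit. Each primer set also has its own speed and yield. Modest buffering or inhibition could leave rpoD untouched while keeping a late trh reaction violet at the endpoint. Neither trh assay has been tested in this matrix.

That matters because both readers would confidently record absence. If the farming systems differ in mineral carryover or background flora, the misses could create or hide a prevalence difference. Conventional, fully buffered LAMP on the same extracts would remove the dependence on acidification, for at most 400 more reactions and no new shrimp.

She should change the scoring: retest every violet trh result from an rpoD-positive sample by conventional LAMP, count those that amplify as positive, and report the rest as not detected. False violet results are an unproven risk, but I find them plausible enough that the comparison shouldn't rest on color alone.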